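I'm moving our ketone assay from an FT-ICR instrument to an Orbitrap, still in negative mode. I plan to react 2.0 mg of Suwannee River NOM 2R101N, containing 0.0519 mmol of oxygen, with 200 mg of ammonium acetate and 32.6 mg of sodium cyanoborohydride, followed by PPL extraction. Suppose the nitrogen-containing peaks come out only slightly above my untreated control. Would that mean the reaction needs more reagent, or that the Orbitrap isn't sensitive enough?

Either quick verdict would overlook that you may already be using too much reagent. Your amounts are 50 and 10 equivalents per oxygen, which in this material can give roughly half the signal obtained at 10 and 2. The size may differ on your instrument. Extracted nitrogen also falls, though less, so a different analyzer is unlikely to escape the problem. It remains unclear whether less amine is made or less is recovered and detected.

Cut back to 40.0 mg of acetate and 6.52 mg of cyanoborohydride. Alongside that dose, run none, one fifth and five times as much, all in duplicate for 48 hours. Give one further standard pair the extra reagent just before workup. Acid can liberate hydrogen cyanide, so use the hood. Measure pH before extraction, then nitrogen-containing signal and extracted nitrogen per carbon.

If the largest dose holds up, take the smallest that reaches the maximum. If it and the late addition both suffer, try pH adjustment or desalting and measure again. If it alone suffers, keep 10/2. Judge the Orbitrap only after choosing the dose.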